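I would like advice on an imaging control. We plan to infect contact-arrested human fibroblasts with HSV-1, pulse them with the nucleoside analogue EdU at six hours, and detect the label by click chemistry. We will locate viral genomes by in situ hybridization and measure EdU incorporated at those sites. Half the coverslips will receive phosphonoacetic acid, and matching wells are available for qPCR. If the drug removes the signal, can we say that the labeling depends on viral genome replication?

Yes, and the ordinary inhibitor comparison is the right control.

A polymerase block can mislead when the readout is a host response. The block lowers viral RNA as well as stopping DNA synthesis, and a response can vanish without needing replication. Host tRNA induction in fibroblasts does this, which is why such questions call for a different nonreplicating virus, such as an ICP4 mutant. Your readout is the incorporation of a nucleoside into viral DNA. That is the very synthesis the drug inhibits, with no intervening host response to interpret.

1. Prepare mock and infected coverslips, each with drug or vehicle. Keep the drug present from infection through the pulse, so that synthesis cannot resume during labeling.
2. Give all four groups the same EdU concentration and pulse length. Leave an additional infected coverslip without EdU to establish the background of the click reaction.
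3. Fix, stain and image the groups together, using identical settings. Include single-label controls to check for bleed-through.
4. Exclude the occasional cell in S phase by the same rule in every group. The mock coverslips will show you what cellular DNA labeling looks like.
5. Define viral sites from the hybridization channel, then measure background-subtracted EdU intensity within them. Expect small spots under the drug in place of large replication compartments, and keep those cells in the analysis.
6. Measure viral genomes by qPCR in the matching wells, shortly after entry and at the end of the pulse. Copies should rise with vehicle and remain near input with the drug.
7. Repeat with independent infections, treating each infection as one replicate.

If the drug holds genomes near input and reduces EdU at viral sites to background, report that the labeling reflects viral genome replication. Go ahead with the virus and inhibitor you already have.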